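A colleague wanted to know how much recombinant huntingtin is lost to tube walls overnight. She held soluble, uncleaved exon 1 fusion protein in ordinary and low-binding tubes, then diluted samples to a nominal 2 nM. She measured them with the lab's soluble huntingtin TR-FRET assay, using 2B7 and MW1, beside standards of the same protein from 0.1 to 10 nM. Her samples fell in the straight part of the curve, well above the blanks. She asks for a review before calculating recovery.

Her concentration is appropriate, and she can proceed. Low nanomolar samples are a problem when TR-FRET is used to detect recombinant huntingtin aggregates with MW8 as both donor and acceptor. That assay needs more than roughly 40 nM in monomer equivalents and is best run at several hundred nanomolar, so 2 nM would probably disappear into its background.

She is measuring soluble protein with a different pair, which binds two distinct sites on each molecule. The aggregate assay's limit does not carry over merely because the protein name and the reader are the same. Her own standards are the relevant evidence, and they place her samples within the proportional range. Moving to 500 nM would take her far beyond that calibration and could introduce antigen excess.

She should calculate the 665 to 615 nm ratio for each well, subtract the blank and interpolate from the standard curve. Multiplying by the dilution factor and dividing by the initial concentration gives recovery. She can then compare the two tube types across replicates as usual.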